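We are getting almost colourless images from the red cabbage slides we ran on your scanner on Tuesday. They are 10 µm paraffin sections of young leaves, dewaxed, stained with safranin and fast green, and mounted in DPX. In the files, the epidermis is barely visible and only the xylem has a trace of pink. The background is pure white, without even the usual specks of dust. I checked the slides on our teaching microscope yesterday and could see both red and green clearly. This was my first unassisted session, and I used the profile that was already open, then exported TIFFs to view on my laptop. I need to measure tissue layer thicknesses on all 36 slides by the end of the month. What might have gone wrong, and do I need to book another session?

The scans were most likely overexposed because the open profile had unsuitable exposure or white calibration settings. The missing dust is the clue: faint detail has been pushed to pure white, leaving only the strongly stained xylem. Your slides are fine, but you will probably need to rescan.

First, rule out an export or display problem. Open a TIFF in Fiji, reset Brightness/Contrast and hover over the background and faint tissue. If the tissue reappears, it was only the display. If both read at or near the maximum (255 per channel in ordinary RGB), that detail is lost from the TIFF. In that case, open the original scan in the scanner's viewer with adjustments reset. If it looks normal, simply export again.

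If the original is also washed out, book now, since darkening it cannot restore the boundaries you need. Load a standard brightfield profile, redo the white calibration on clear glass under the coverslip, and aim for a background of about 230 to 240. Scanning at 20x should be ample. Check one exported image on your laptop, including its µm per pixel scale, before running the other 35, and save the profile under your name.

If bookings are tight, a camera on the teaching microscope, calibrated with a stage micrometer, will do for layer thicknesses.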